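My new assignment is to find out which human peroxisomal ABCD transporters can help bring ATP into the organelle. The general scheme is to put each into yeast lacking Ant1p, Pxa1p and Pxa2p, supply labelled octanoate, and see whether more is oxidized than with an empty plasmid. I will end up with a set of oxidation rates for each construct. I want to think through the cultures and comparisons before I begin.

The choice that matters most comes before the assay, when I pick the carbon source. Oleate is the customary medium for yeast peroxisome work, but it would show me ABCD1 alone. ABCD2 and ABCD3 give no significant benefit in oleate-grown cells of this background, although both increase oxidation in ethanol-grown cells. Competition between oleoyl-CoA and ATP is a likely reason, and I do not need to resolve that to choose a medium.

ABCD1 is detectable on ethanol too, so one medium can serve all three, with ABCD1 doubling as my positive control. The empty-plasmid cells must share that medium, or I would be mixing up a carbon-source effect with a transporter effect.

Oxidation requires CoA as well as ATP. Before I write "ATP uptake", I will therefore need to show higher peroxisomal ATP than in the control, and a targeted ATeam sensor is the first thing to try.

I will start by growing all four strains overnight on ethanol at 28°C and comparing each transporter's oxidation rate with the empty-plasmid rate.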